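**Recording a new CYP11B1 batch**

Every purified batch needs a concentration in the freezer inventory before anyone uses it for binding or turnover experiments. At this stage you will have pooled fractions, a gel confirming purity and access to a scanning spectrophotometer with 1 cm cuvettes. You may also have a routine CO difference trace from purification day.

1. Treat any routine CO value as a minimum. Dithionite fails to reduce all CYP11B1 even with substrate in excess, and only reduced heme binds CO.
2. Make two dilutions of approximately 1 µM. Collect absolute spectra against matched buffer throughout, since subtraction conceals ferric enzyme.
3. Bring one to 400 µM 11-deoxycorticosterone. When the peak has moved completely to about 392 nm and more steroid has no effect, record A393 × dilution / 0.096 as stock µM. This route needs no reduction.
4. Bring the other to 5 mM Cymal-5 without steroid, because this detergent enables full conversion. Add fresh dithionite, scan, and gently bubble CO.
5. At maximal 448 nm absorbance, inspect 392 nm for unreduced enzyme and 420 nm for inactive P420. If both bands are absent, subtract the pre-CO scan and record (ΔA450 − ΔA490) × dilution / 0.091.
6. Compare the values. Prefer step 3 when conversion fails, remembering that its generic coefficient may count inactive heme.
7. Check mutants individually, because evidence covers only wild type and one variant, which formed some P420. Never carry Cymal-5 into turnover assays, since it may mimic substrate.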